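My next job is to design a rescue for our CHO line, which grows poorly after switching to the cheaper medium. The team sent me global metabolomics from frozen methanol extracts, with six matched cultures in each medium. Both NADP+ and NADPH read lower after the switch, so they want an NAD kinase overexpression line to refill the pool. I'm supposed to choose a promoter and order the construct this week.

The whole rescue assumes a drop that might really be a rise. Generic extracts can lose these cofactors unequally between conditions, however well matched the cultures are. Before ordering, I'll check whether precursors and pentose phosphate intermediates fit the story. Either way, I'll harvest new cultures into cold, acidified organic solvent, neutralize after about three minutes, and quantify both forms by same-day targeted LC-MS with fresh standards. Spikes must recover similarly in both groups. Refilling the pool only makes sense if the summed moles per milligram of protein really fall.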